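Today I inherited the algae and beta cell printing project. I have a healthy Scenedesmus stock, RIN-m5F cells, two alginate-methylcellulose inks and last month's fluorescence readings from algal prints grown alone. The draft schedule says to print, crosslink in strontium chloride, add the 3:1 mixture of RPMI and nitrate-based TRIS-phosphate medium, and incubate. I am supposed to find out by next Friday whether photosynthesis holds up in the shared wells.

The jump from strontium to the RPMI mixture worries me. It can kill these algae slowly, so green prints on the first evening would tell me nothing. I'll insert one step: pull off the crosslinker and immediately leave the prints fully covered in our unmixed TRIS-phosphate medium for five minutes. I need a timer, because a dip barely helps. Nobody knows why this works, so I won't improvise with buffer. Our strain might behave differently, so I'll read yields on days one, four and seven beside unsoaked prints and prints kept in algal medium.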